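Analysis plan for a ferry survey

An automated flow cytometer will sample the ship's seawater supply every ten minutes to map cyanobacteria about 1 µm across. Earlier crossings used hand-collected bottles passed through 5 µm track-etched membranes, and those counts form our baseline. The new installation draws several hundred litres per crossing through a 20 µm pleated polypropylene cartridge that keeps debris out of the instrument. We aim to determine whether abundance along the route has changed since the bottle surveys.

A count made downstream of a filter reflects both abundance and the fraction of cells that the filter passes. Fibrous cartridges trap some cells far smaller than their rating. Ours could remove a third or more despite its pleats, so a direct comparison with the baseline could show a false decline.

We will therefore evaluate 35 µm pleated polypropylene, which can pass such cells about as well as the membrane. That grade is only a tentative choice, since products may differ.

Diluted culture will run through the whole installation at survey flow, in replicate, with each cartridge and with the membrane. Recovery will be outlet concentration times outlet volume, divided by inlet concentration times inlet volume. We will accept a cartridge whose recovery divided by the membrane's is near one, and otherwise go coarser. We will then repeat the check with a full crossing's volume of seawater, since fouling may change passage.

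Larger plankton will be excluded by cytometric gating, after we confirm that the instrument tolerates them. Only then will the surveys be compared.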